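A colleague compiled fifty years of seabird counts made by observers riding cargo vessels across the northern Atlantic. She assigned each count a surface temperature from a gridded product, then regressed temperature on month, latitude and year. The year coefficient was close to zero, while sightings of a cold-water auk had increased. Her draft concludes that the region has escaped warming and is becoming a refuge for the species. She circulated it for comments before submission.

The refuge claim is premature, because the regression describes only where the vessels went. If their lanes crept east or west into colder water, that could erase the entire warming signal, and a latitude term would not restore it. The same shift could have carried observers into better auk habitat.

She should run her identical model on every cell and month of the region, using the same product, and compare its year slope and interval with those from the visited cells, weighted like her bird counts. Monthly means need a separate comparison, since consistently cold sampling can still give the correct trend.

Should the slopes disagree, she can subtract each cell's long-term mean for that calendar month and fit the means and remainders separately. Any trend in the means comes from sampling. Plotting longitude by year and refitting on regularly visited cells may help locate the cause, although these diagnostics are not well tested.

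Unless the disagreement is resolved, the paper should report more auks along the surveyed tracks and drop the regional conclusion.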